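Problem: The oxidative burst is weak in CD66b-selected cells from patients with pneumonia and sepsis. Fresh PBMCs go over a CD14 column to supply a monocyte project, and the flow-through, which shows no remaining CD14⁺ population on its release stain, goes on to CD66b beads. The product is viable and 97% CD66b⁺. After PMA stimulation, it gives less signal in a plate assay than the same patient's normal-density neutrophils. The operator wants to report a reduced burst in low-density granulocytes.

A hasty report could mistake unequal cell numbers or a longer wait on the bench for a biological difference. Those routine matters deserve a look, but the granulocyte label is sound.

Cell identity is a concern when CD66b beads are applied to whole PBMCs in sepsis. Monocytic cells that are CD14⁺ and weakly CD66b⁺ can then enter the product, pass the purity gate and alter the average response per well. In this workflow, the first column removed CD14⁺ cells, and the release stain confirmed their absence. Further sorting would not address the weak signal.

Proceed with the ordinary assay checks. Load equal numbers of live cells in replicate wells, and give both fractions the same buffer, PMA dilution and time from blood draw to stimulation. Put the comparison neutrophils through matching bead handling, because isolation can change responsiveness. Include unstimulated wells for each fraction and inspect their baselines before subtracting them.

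If the gap persists in paired comparisons across patients, report a lower PMA-induced burst in low-density granulocytes, as the operator proposed.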